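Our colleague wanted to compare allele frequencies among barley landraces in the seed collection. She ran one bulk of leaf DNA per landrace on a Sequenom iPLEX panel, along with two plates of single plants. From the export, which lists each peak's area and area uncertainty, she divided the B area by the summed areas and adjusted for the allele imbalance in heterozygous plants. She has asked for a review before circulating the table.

Recalculate before circulating. Absent alleles often receive small areas, dragging homozygotes inward. Subtract each peak's uncertainty from its area, giving x for A and y for B. Drop assays totalling under about 3, zero remaining negatives, and compute p = atan2(y, x)/(π/2) in radians. Homozygotes should tighten while heterozygotes barely move. Evidence for this is limited, so plot both versions.

Then interpolate each bulk's p linearly through that SNP's AA, AB and BB means, assigned frequencies 0, 0.5 and 1, clamping beyond them. Her heterozygote adjustment cannot fix homozygotes sitting far from the ends.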